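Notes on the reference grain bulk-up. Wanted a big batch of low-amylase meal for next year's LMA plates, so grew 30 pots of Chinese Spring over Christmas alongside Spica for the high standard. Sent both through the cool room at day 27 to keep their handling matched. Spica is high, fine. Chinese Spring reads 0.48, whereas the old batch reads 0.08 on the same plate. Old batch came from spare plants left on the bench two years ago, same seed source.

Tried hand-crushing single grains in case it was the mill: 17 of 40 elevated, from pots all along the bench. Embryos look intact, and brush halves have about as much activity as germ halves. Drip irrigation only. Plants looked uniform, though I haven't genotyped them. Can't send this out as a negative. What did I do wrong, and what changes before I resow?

The mistake was most likely chilling the Chinese Spring. Tall wheats with its kind of resistance, at LMA-1 on 7B, can express LMA when warm growth is followed by a cool shock. Day 27 put it in the sensitive window, whereas the old batch was never induced. Check the logs to see whether the glasshouse ran warm over Christmas.

The grain results fit LMA. Equal activity in both halves argues against sprouting, and hand-crushing clears the mill. A seed mixture is unlikely with uniform plants and positives all along the bench.

For the resow, keep Chinese Spring out of the cool room, at a steady 23 to 25°C by day with no cold nights. Spica is tall and normally reads high without chilling. The standards need matched milling and storage, but can be grown differently. The shock effect may not hold everywhere, so test it by growing three or four spare pots warm and chilling half their tillers. Genotype only if the unchilled grain also reads high.

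Harvest fully ripe, assay each pot separately and pool only those near the old 0.08, then mix the meal well and freeze it in airtight aliquots. Reserve enough old meal for that comparison. If time runs short, any sound grain lot that tests equally low can serve as the negative. The 0.48 batch is worth keeping, relabelled as an intermediate control.

The new meal will show the assay baseline. For cutoffs in cool-shock screens, use lines such as Hartog and Janz chilled with the entries, confirming in each run that they stay low.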